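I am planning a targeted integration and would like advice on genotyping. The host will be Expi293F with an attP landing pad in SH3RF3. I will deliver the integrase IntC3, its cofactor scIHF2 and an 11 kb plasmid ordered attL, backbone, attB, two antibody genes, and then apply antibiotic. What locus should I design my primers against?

Start with the plasmid opened at its attL recombination site: pad promoter, attP, backbone, attB, antibody genes, attL, pad reporter. In your system, most targeted clones surviving selection have this structure, backbone included, and an attB-only screen overlooks them.

Test the pool with a pad promoter primer against a backbone primer (attL route) and against a primer at the cargo's start (attB route). Size and sequence the products, because the second pair could also span the backbone. Then confirm both junctions, internal order and copy number in several clones. If you want attB insertion and can accept backbone, leave attL out.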